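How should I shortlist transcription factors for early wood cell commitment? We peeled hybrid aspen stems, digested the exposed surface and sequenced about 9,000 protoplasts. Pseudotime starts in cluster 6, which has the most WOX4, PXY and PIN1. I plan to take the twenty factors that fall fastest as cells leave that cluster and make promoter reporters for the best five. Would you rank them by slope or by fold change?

**Best answer:** Either ranking could give you five ray reporters. Peeling removes most initials, and ray parenchyma expresses all three of your markers, so cluster 6 may be where a lineage finishes. In situ signal near the cambium would not exclude this, since rays cross that zone.

Settle the endpoints before ranking anything. Laser-microdissect fibers from transverse sections, pitted vessels from tangential sections, and rays from the centers of tangential sections, in triplicate. Correlate each cluster with these whole transcriptomes and count shared upregulated genes (adjusted P below 0.05, at least twofold). Accept identities where both measures agree.

Then look among the remaining clusters for separate ray and fusiform origins, where meristem gene sets peak. Recompute pseudotime for each lineage and rank factors by their change over its early portion. They remain candidates, since the order is inferred.

This reversal may not apply to your aspen, as findings differ between labs. Check cluster 6 for photosynthesis genes today, because enrichment would point toward rays, and hold off on cloning until its identity is clear.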